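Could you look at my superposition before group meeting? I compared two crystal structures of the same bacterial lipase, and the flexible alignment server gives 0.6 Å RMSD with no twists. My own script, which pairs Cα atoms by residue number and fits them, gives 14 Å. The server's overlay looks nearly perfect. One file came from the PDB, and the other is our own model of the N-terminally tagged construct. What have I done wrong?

Your residue numbering is almost certainly offset, probably because your model counts from the start of the tag. The PDB entry may also number from the mature protein, after signal peptide removal. Your script then pairs each residue with the wrong partner, whereas the server finds partners from the geometry. With no twists, its 0.6 Å is effectively a rigid fit, so the structures really do agree, provided the alignment covers most of the chain.

To check, look up the catalytic serine's number in both files, then do the same for the catalytic histidine. If both differ by the same amount, subtract that offset from your model and refit. If the differences vary, there is an insertion or numbering jump too. The lasting fix is to align the sequences extracted from the coordinates and pair only residues with a Cα in both. Have the script print the identity of its pairs, which should be essentially 100% here.

If the numbers already match, check the selection. Use one chain from each file and one alternate conformation per atom, and make sure missing loops don't shift two lists out of step. Exclude calcium ions, which many bacterial lipases bind and which also have the atom name CA.

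If the pairs are right, test the fitting on a rotated and translated copy of one structure. Anything above rounding error suggests that you haven't centred both coordinate sets or are applying the transposed rotation matrix.

For group meeting, you can get an independent number from PyMOL's align command on the Cα atoms of one chain each, with cycles=0 to turn off outlier rejection. It may come out a little above 0.6 Å if the server omitted floppy ends or a shifted lid. Quote the RMSD with the number of pairs, and go ahead and show the overlay.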